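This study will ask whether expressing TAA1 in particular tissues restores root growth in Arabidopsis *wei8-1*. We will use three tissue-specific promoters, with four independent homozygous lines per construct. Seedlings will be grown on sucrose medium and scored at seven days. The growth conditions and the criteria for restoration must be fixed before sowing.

Untransformed *wei8-1* has roughly normal root length on horizontal plates in darkness or light alone, so an ineffective construct could appear to rescue it. A dark-to-light shift reveals shorter roots. On vertical 1% agar, that shift produces severe gravitropic defects and meristem degeneration, due at least partly to auxin shortage, although it is unclear why these conditions intensify them.

We will therefore fix both orientation and agar concentration. Medium will contain, per liter, 4.33 g Murashige and Skoog salts, 10 g sucrose and 10 g agar (pH 6.0). Seeds stratified for three days at 4 °C will be surface-sown at 20–30 per row, with wild type and untransformed mutant on every plate. Two hours of light will precede vertical growth at 22 °C for three dark days and four days of continuous light.

The endpoints will be vertical growth index (downward base-to-tip distance divided by root length) and the proportion of degenerated meristems in propidium iodide images. Indistinguishable controls will trigger a seed stock check and a repeat. We will call a construct restorative when its independent lines consistently move both endpoints toward wild type.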